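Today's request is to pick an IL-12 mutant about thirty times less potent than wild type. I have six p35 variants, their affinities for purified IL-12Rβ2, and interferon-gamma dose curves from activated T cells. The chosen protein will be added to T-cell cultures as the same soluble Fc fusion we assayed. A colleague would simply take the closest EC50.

Potency and single-chain affinity could mislead me if I needed a targeting antibody to restore activity. A p35 mutant may still stick to cells through p40, leaving an extra anchor little to fix, so for that purpose I would look for lost binding to cells with both receptor chains.

This protein will be used as a plain Fc fusion, though, and nothing has to be restored. The existing curves measure exactly the property we want. I'll take the variant whose EC50 is nearest thirty times wild type, as my colleague suggested.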